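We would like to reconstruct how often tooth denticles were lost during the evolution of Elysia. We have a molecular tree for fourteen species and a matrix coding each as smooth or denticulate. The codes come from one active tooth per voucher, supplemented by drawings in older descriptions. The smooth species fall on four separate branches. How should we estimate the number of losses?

Recheck the smooth codes first, because each false one can create a spurious loss. A slug with a smooth active tooth may still have denticulate teeth in its descending limb.

Survey both limbs of your vouchers by scanning electron microscopy, scoring every accessible, fully formed tooth by position as denticulate, smooth or unscorable. Keep "smooth" only where neither limb has denticles, and treat smooth codes from light microscope drawings as unconfirmed. Code mixed radulae as having both states, then run the reconstruction. Wherever individuals carry both, this character cannot cleanly divide species.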